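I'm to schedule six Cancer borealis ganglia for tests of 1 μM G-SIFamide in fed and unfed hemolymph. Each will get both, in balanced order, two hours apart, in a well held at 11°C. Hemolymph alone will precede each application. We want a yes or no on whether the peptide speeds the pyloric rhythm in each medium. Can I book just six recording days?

Warming in a static well could speed the rhythm by itself, but ours will be held at a fixed temperature.

I also notice that each preparation gets the same challenge twice, and responses often dwindle on repetition. Indeed, one exposure to this peptide in hemolymph suppresses gastric mill activation for hours. If I were comparing that rhythm, the second medium would look falsely weak, and I'd need separate ganglia.

To mislead me, though, the loss would have to erase the response I'm scoring. Pyloric acceleration persists in desensitized ganglia, and I'm asking only whether it occurs. The gastric mill response may well disappear by afternoon without changing my answer. I'll book six days, keep both applications and the planned wash, and compare pyloric frequency under peptide with the preceding hemolymph baseline, counting six ganglia for each medium.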